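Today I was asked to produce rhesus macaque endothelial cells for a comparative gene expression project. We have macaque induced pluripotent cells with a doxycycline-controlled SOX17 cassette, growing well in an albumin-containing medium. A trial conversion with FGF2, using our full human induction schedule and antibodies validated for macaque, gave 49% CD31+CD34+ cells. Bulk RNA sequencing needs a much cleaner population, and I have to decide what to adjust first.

I should first try several passages in albumin-free E8, beginning with three, before inducing. In human cells, the medium preceding SOX17/FGF2 conversion can shift purity by a few tens of percentage points, and adding FGF2 does not recover that loss. Tuning only the induction would miss it. That knowledge comes from one human line, though, and may not carry over to macaque. I will confirm that my cells stay undifferentiated in E8, induce them beside cells from the present medium, and compare CD31/CD34 on the same day.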